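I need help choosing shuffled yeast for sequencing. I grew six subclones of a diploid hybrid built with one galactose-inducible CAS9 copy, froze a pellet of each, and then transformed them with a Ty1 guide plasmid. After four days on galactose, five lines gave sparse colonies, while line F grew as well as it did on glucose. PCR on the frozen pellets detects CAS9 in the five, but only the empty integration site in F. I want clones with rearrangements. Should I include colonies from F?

Leave F out, and treat its colonies as ordinary uncut escapers. A survivor without CAS9 is worth sequencing when it began induction with both the gene and the guide. In that case, cutting can alter the genome and also remove CAS9 through chromosome loss or loss of heterozygosity. Your pellets, however, were frozen before the guide went in. F already lacked CAS9 then, so it never had the means to cut Ty1. Its full growth on galactose fits that simple reading.

1. Record F as lacking CAS9 before transformation. Exclude it from your estimates of survival and alteration yield, since it would inflate the first and dilute the second.
2. If you need a sixth line, streak the original stock, confirm CAS9 in a fresh colony and transform that colony. Induce it for two to four hours and then return it to glucose, which should preserve most of the cells.
3. Choose your sequencing candidates from the five lines that started with CAS9. Genotype these colonies and keep any that have since become negative, because their ancestors could cut. Enter the event that removed the gene separately in your counts.
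4. Remove the guide plasmid before growing cultures for DNA, so that leaky expression cannot cause further changes in clones that retain CAS9.
5. Sequence a modest first batch alongside the matching frozen pellets. This lets you subtract differences that each subclone already had and check the yield before spending more.
6. Treat each terminal deletion with a partner duplication as a single candidate rearrangement, and check that its breakpoints lie in the targeted repeats. Follow up with long reads or chromosome gels, which can also reveal balanced exchanges.

F may carry spontaneous changes, including whatever cost it the gene, but you have no reason to expect Cas9-induced rearrangements in it. In future, read the PCR result before transforming each subclone.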